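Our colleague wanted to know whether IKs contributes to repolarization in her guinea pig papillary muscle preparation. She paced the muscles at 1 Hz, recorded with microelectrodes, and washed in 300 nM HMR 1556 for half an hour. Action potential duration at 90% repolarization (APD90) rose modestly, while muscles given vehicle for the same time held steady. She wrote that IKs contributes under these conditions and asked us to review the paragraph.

An action potential lengthens when a drug removes outward current or adds inward current, so a longer APD90 identifies a current only if the drug's action in that tissue is known.

That becomes a problem when a blocker is carried into a species whose channel it barely inhibits. JNJ303, for example, is potent on human IKs and very weak on the zebrafish channel, yet it still prolongs zebrafish action potentials, probably through another target. In such a case we would ask whether late repolarization lengthens and whether the effect grows after IKr block.

Her muscles, however, come from guinea pigs. HMR 1556 is well established as a blocker of native guinea pig IKs, with half block at tens of nanomolar, and her concentration is below the micromolar range where it affects other cardiac currents.

The usual analysis therefore applies. She should subtract each muscle's baseline APD90 from its final value, compare those changes between drug and vehicle, and give the difference with its confidence interval. We approved her conclusion.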